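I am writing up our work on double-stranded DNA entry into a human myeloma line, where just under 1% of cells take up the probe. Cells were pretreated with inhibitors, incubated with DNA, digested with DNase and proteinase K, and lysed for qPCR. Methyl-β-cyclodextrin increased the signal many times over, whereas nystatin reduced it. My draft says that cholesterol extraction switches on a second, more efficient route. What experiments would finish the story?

Withhold that claim for now. The likelier explanation is that cyclodextrin damaged membranes and admitted DNA into the other 99% of cells, where your enzymes would not reliably remove it. If a tenth of the cells leaked, each holding as much as a true uptaker, that alone would produce about ten times the control signal.

First, image treated cells with labeled probe. A growing positive fraction, or cells glowing across unrelated channels, points to injury.

Next, run dose series of both drugs with an impermeant stain present during DNA incubation. Calculate the newly stained fraction divided by the normal uptake fraction, and multiply by the probe brightness of stained cells relative to normal uptakers. Accept only doses where this number is much smaller than the fractional decrease you want to resolve. Do this in your own line, as either drug may behave differently elsewhere.

Then repeat the qPCR, compare it with cell counts, and seek an independent inhibitor that reproduces nystatin's effect.

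Evidence for the damage explanation is mainly cytological, and the calculation is only a model. You can test both by asking whether the increase disappears in sorted, unstained cells.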